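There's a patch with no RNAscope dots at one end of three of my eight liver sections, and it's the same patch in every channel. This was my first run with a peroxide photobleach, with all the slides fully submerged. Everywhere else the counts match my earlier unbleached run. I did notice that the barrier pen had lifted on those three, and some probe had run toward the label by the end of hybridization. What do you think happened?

Those ends most likely lost their probe and dried during hybridization. Once the barrier lifted, the liquid drained toward the label and left part of each section uncovered. All the probes are in the same drop, so every channel fails in the same place, and the leak may have left that area short of amplification reagents too. The photobleach is very unlikely to be responsible, since the slides were submerged and your counts elsewhere match the unbleached run.

To confirm it, see whether the patches lie at the end the liquid drained from, presumably the one farthest from the label. Then look at DAPI. Intact nuclei in focus show that the tissue is still attached and flat, and you may see a tide line at the edge of the patch.

You can still use all three sections. Exclude each patch, along with a margin out to where the counts level off, and treat it as missing data. Use a positive control or abundant marker channel to draw that boundary if you have one, and check that the remaining tissue has a comparable mix of periportal and pericentral zones. I would only stain a new section if the lost area contains something you need.

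Next time, draw the barrier after retrieval and recheck it after bleaching, since both can loosen it. An alkaline peroxide bleach is best placed between AMP3 and the first HRP reagent, because bleaching before hybridization can cost dots, but with your counts holding you can keep yours as it is. Use an ImmEdge pen on clean, completely dry glass after the ethanol rinse, go around two to four times a few millimeters from the tissue, and let it dry for at least five minutes. Cover the section generously, keep the tray level and its paper wet, and avoid wiping the line when removing wash buffer.

Before adding probe, test each barrier with a few drops of wash buffer. If it leaks, dry the glass at that spot and redraw it while keeping the tissue wet.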